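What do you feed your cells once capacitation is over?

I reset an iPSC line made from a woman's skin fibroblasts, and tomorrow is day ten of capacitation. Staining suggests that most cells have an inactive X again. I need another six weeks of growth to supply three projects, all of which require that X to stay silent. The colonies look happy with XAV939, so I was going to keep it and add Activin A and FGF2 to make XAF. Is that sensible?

Best answer: Move them into E8. Keeping the Wnt inhibitor feels cautious, but inactivation erodes faster in XAF, and you could have little XIST left by delivery. In E8, expect roughly a tenth of cells to be eroded at three weeks, with XIST still expressed weeks later. Nobody knows why, and the media differ too much to blame XAV939 itself.

Tomorrow, freeze vials, save RNA and fix coverslips. Plate the rest on Geltrex in 5% oxygen and feed daily. Every few passages, compare XIST by qPCR with tomorrow's sample.

Expression alone does not prove silencing, so also combine XIST and XACT RNA-FISH with H3K27me3 staining at baseline, week three and handover. An XIST cloud on an H3K27me3 domain means an inactive X, even with two XACT spots, since XACT can linger after inactivation. Loss of both marks with biallelic XACT means erosion. If that class keeps growing, thaw a vial.

This advice rests on a single line. You can check yours by splitting the batch between both media and scoring each over time.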